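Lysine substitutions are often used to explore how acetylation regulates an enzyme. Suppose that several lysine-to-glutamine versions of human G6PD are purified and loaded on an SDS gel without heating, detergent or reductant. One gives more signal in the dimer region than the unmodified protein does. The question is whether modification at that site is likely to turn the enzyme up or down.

Extra dimer suggests activation, yet it can mean the opposite. Working G6PD dissociates to about 70% monomer on such gels, whereas impaired structural NADP+ binding leaves a persistent, slower, dysfunctional dimer. Measure the top, middle and bottom dimer bands and the monomer individually, subtract background, and divide each by the four-band total. A raised top fraction with reduced monomer, relative to wild type, points to a defect. Findings vary between laboratories, so include K403Q as a defective control and verify the interpretation by activity and size-exclusion chromatography.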